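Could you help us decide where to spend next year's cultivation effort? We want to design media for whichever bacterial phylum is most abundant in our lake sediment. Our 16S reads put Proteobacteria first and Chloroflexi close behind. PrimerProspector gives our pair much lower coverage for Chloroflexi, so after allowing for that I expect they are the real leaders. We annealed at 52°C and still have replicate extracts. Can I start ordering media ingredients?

Your choice of Chloroflexi rests entirely on an upward adjustment taken from a database. Their reads could already be inflated. They only need to amplify better than the sediment average, and annealing at 52°C may tolerate their mismatches. Coverage supplies neither a correction factor nor a dependable direction, so settle the ranking before ordering.

1. Give priority to qPCR on the sequenced extracts, targeting Chloroflexi, the main proteobacterial classes and total bacteria, ideally with two total assays. Use plasmid standard curves, and inspect efficiencies and melting curves.

2. Express each group as a fraction of total copies, and divide its fraction of reads by that number. If Chloroflexi sit above 1 beyond replicate variation, your adjustment points the wrong way. Examine Proteobacteria in both directions as well.

3. Repeat the primer prediction using total mismatches. There is modest evidence that this follows reads better than weighting does, so see whether the gap survives.

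4. Pick the phylum that leads in measured gene copies. If qPCR overturns the read ranking, confirm with shotgun sequencing, because those assays have their own primer biases.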